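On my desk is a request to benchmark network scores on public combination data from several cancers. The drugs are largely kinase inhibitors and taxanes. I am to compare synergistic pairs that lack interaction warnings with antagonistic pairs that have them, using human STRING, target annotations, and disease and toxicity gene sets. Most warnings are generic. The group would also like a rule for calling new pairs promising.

The groups differ in two ways at once, in synergy and in warnings. With these drugs, shortest-path separation puts the synergistic unflagged group closer to both disease and toxicity genes in most cancers, so I can't use closeness to recognize a warning. My procedure will be this:

1. I'll keep edges scoring above 400.
2. I'll pool each pair's targets and run a random walk from them with restart probability 0.5.
3. I'll sort the non-seed probabilities, join the curve's endpoints with a line, and keep genes above the point farthest from it.
4. I'll run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
5. I'll compare normalized scores within each cancer, testing both directions.

Disease scores mostly come out higher for synergistic unflagged pairs, and general toxicity and liver scores for antagonistic flagged ones. Cardiotoxicity and neurotoxicity stay higher for the synergistic group.

Are those pairs near everything through having more targets, or better connected ones, or do they really harm hearts and nerves? My guess is some of each. Would the enrichment contrast follow harm once synergy and class were equal? I'd guess only partly.

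For the rule, one option is voting. Within training folds, I'll select discriminating sets and fit cutoffs. A disease set votes +1 at or above its cutoff and −1 below, and a toxicity set does the reverse. I'll average within categories, then across them, and call positive totals effective. This misses about half of flagged synergistic pairs and can miss every flagged pair in a cancer, so I'll inspect each cancer separately.

Before any safety use, I'll run both methods on held-out flagged and unflagged pairs matched for synergy and class. My controls will be random targets matched for number and degree, unrelated gene sets, and toxicity sets with disease genes removed. Separation stays if it finds flags reliably and enrichment fails to beat it.

For the requested comparison I'm going with enrichment, and I'll check persistent heart and nerve signals against measured toxicity.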